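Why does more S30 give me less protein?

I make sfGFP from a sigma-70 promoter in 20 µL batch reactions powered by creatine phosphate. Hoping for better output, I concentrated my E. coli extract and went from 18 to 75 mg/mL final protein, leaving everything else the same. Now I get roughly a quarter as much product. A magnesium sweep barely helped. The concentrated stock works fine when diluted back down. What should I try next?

Best answer: Double your nucleoside triphosphates (NTPs). Their optimum rises with extract concentration, so a premix designed for 18 mg/mL can lose most of its yield at 75 mg/mL. Magnesium alone generally won't rescue a reaction that dense. This is easy to miss because high NTP levels inhibit ordinary reactions.

Here is how to set it up.

1. Assay the extract's protein and calculate final mg/mL without counting RNA.
2. Make your premix without NTPs and add them from a separate stock. Call 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP "1×".
3. Use 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. Your first guess for the dense reaction is 2× NTPs with about 14 mM added magnesium.
4. Run 1×, 2× and 3× at both 18 and 75 mg/mL. This grid matters most, because the dilute optimum won't transfer. If yield is still climbing, continue toward 6×. Redo the grid if you switch energy source.
5. Sweep magnesium again at the best NTP level. Every 1× brings about 3.3 mM of nucleotide that binds magnesium, and the extract carries in magnesium of its own.
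6. Run unboiled samples on SDS-PAGE and measure the fluorescent band against purified sfGFP on the same gel. Dense extract autofluoresces enough to distort plate readings.
7. Repeat on separate days, checking that extra NTPs help at 75 mg/mL and that the optimum sits higher than at 18.

You can expect to get back toward your original yield, but probably not much beyond it.

The mechanism isn't settled. ATP or ADP alone also helps, so a simple shortage of RNA building blocks is unlikely. The numbers rest on limited evidence from one type of extract preparation and one reporter, so let your own grid decide the final recipe.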